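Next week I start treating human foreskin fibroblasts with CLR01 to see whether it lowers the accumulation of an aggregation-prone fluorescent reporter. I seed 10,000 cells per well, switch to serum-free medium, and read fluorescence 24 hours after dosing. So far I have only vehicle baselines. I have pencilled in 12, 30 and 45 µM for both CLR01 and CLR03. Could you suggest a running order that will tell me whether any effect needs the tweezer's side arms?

Begin by finding the highest CLR03 dose your cells tolerate. Test it beside CLR01 at 4, 12, 16, 22, 30 and 45 µM under your exact conditions, using MTT and nuclear counts. Decide now that passing means at least 90% of vehicle.

Expect CLR01 to pass throughout, while CLR03 may fail somewhere beyond 16.7 µM. The evidence for that onset is slim, so let your pilot decide. A control that removed a quarter of the cells would turn a true halving of fluorescence into a ratio of 0.5/0.75, or only about one-third inhibition.

Next, test the role of the side arms at identical passing doses, probably 4 and 12 µM.

Unless CLR03 also passes at 30 and 45 µM, evaluate CLR01 there against vehicle alone, with a companion viability plate. An effect confined to those doses cannot yet be attributed to the side arms.

Last, make sure CLR03 leaves both nuclei and fluorescence near baseline. If both sink, dilute it further, since per-cell normalization cannot correct stressed cells' behavior.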